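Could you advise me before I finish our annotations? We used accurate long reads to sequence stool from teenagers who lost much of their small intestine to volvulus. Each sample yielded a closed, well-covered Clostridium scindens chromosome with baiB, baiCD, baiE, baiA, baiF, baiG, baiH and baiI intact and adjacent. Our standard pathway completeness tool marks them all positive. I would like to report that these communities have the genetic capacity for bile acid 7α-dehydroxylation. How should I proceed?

Assemblies like yours arise when long, overlapping reads link neighboring genes on one organism's chromosome. Pooled short-read hits lose that linkage. In short bowel samples, unrelated bacteria can then apparently supply baiA, baiB, baiCD, baiF and baiH without the pathway, which is why such calls should depend on baiE.

You already have the entire operon, baiE included, inside a known producer, so scattered homologs cannot explain your result. Accept the completeness calls, provide each operon's coordinates and coverage, and report genetic capacity as you intended.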